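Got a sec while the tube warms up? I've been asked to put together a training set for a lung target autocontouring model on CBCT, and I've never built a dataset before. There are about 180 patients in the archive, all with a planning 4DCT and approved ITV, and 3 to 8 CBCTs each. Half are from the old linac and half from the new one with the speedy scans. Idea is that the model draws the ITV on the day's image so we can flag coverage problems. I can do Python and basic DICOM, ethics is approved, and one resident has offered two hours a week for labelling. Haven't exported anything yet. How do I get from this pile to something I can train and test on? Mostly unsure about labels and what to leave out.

Sort by scan duration first. With large motion that lingers at exhale, speedy scans can show little beyond the exhale tumour, because few projections see the other positions. Copied planning ITVs would then teach the model to guess, while fresh outlines could falsely reassure you about coverage. The cutoff in patients is uncertain, so compare visible length with the ITV across excursions.

1. Export and de-identify images, contours, registrations, durations, breathing periods and 4DCT excursions.
2. Start with free-breathing scans of about 60 seconds, including any from the new linac. Set aside speedy scans for separate evaluation, and exclude breath holds and unreadable images.
3. Split by patient, roughly 70/15/15.
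4. Propagate ITVs by tumour match as draft labels. Have the resident correct one scan per patient, test set first, keeping real coverage failures.
5. Pilot ten patients, then train nnU-Net, scoring missed coverage problems alongside Dice.

If only speedy scans matter going forward, segment the visible tumour and flag displacement instead, allowing for that exhale bias.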